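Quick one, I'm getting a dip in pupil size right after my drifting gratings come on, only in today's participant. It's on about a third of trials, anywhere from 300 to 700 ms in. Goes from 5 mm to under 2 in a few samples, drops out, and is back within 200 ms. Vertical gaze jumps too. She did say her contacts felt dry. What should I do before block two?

Those are almost certainly blinks or partial blinks, helped along by the dry contacts. A pupil can't shrink from 5 mm to under 2 in a few samples. The lid covers part of it, so the tracker sees a smaller pupil with a shifted centre, which gives you the vertical jump, and then loses it altogether. People often hold off blinking while waiting for a stimulus and let go just after it appears, hence the timing.

Give her a few minutes with her eyes closed, and let her use her own rewetting drops if she has them (avoid redness relief drops, which can affect the pupil). Turn any fan or vent away from her face. If the lenses still bother her and she has glasses, switch to those and check for reflections. Ask her to blink freely just after each grating goes off, since telling people not to blink tends to backfire. Then recalibrate and watch the eye video for ten practice trials. If you see dips with the lid fully open, adjust the pupil threshold and camera angle. Otherwise, carry on with the same trial timing and more frequent breaks.

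Block one is probably usable. Detect the blinks by velocity as well as missing samples, because the tracker may mark the steep edges as valid. Remove about 100 ms either side and interpolate before filtering or baseline correction, then plot a few trials to check that the dips have gone.

The catch is that 300 to 700 ms overlaps the real constriction to the grating. Interpolation is usually fine for a mean over a long or late window, but drop the affected trials if you need constriction latency or peak amplitude. Check that the blinks are spread evenly across conditions, and note the contacts in your log. If block two is no better, finish the session as long as she's comfortable and apply your usual exclusion rule.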